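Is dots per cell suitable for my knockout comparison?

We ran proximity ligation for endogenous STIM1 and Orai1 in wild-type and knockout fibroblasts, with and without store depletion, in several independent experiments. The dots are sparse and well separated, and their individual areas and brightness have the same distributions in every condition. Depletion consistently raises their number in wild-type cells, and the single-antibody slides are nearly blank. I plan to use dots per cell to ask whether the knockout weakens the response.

Best answer: Yes, go ahead and count. Counting becomes misleading when clustering makes spots grow instead of multiply, so that a real response leaves the tally flat. You describe sparse dots whose size and brightness stay constant throughout, which means that isn't happening here. Your wild-type controls also show that number captures the response.

Keep dots per cell as the primary readout. Outline the cells independently of the dots, subtract background and use one threshold per experiment, set from the single-antibody slides so that resting dots are retained. As usual, compare samples that were processed together and amplified for the same time.

For each experiment, work out the change in mean count on depletion in the wild type and in the knockout. Then compare those changes across your independent experiments. Describe any difference as a relative change in proximity, and see whether store-operated calcium entry points the same way.

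Not every lab finds that counts rise with this pair, and why is untested, so look at the controls again if you switch cell type or protocol. For these fibroblasts, your plan is sound.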